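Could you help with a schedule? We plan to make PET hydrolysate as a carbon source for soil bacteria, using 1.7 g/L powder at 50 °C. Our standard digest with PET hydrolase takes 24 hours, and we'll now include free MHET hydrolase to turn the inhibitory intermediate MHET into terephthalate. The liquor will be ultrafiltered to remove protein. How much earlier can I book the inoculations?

Enzyme carryover into the cultures would be most people's concern, but your ultrafiltration covers that. Your timetable, though, counts on early speed from something that solves a late problem. Clearing an inhibitor gains little while there is little to clear, and any drag from the clearing agent goes uncompensated until then.

Your second enzyme may exert such a drag on the first, for reasons still unproven. An earlier harvest could then give the bacteria less carbon, behind a reassuringly clean chromatogram.

Even a little free helper can cut conversion at 24 hours while raising purity, and a moderate dose may pull ahead only near 48. Experience varies between labs, so run a pilot before booking. Keep the PET hydrolase fixed, add helper at molar ratios of 0, 1:6, 1:3, 1:2 and 1:1, and sample twice daily. Multiply conversion by purity to get terephthalate yield. Pencil in inoculation after 48 hours, and move it forward only if an earlier sample supplies enough.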